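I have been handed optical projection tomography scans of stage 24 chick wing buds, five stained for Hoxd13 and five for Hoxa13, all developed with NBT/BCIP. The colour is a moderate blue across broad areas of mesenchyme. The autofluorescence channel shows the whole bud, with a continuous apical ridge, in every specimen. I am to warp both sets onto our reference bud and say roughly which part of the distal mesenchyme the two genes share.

Can I trust the overlap I get? I would doubt it if dark precipitate had hidden the ridge that supplies my landmarks, because ridge signal then maps into the mesenchyme and mimics coexpression. Here, though, the ridge is visible in every anatomy scan, and I am comparing broad, moderately stained territories within one tissue. These scans will do as they are.

I will place the usual landmarks, fit each warp to the anatomy, check the fit and apply it to the signal. Then I will report where the two median domains intersect.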